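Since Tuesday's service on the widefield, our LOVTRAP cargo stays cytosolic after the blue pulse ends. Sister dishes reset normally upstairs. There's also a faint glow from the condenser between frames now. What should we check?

That condenser glow is the likely culprit. The transmitted lamp is probably staying on between frames, and even dim white light contains enough blue to keep LOV2 from rebinding the cargo. Normal resetting upstairs says the cells and constructs are fine.

For a quick test, put foil or black card between the condenser and dish, give your usual pulse, and take one cargo image after five minutes of darkness. Wild-type LOV2 should recapture within a couple of minutes; for a slow mutant, wait as long as you do upstairs. If the cargo returns, uncover the dish and see whether the glow alone releases it.

Check these in order:

1. The transmitted light may not be switching off. Servicing can reset the auto-shutter, trigger mode or LED idle level, or leave a shutter cable loose. Compare the configuration with a backup, and make sure the software sends a true off command, since some LEDs still glow at zero percent.

2. Excitation light may be leaking upward and reflecting off the condenser. Suspect this if the glow survives unplugging the transmitted lamp. With the room dark, lay white paper on the stage and watch for a spot between frames during a running acquisition. If you see one, correct the epi shutter or blue LED triggering.

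3. Your imaging channel may now be passing blue light. If cargo resets during a dark wait but not during a time lapse, check for a swapped or missing excitation filter, or a preset that also fires the blue LED.

Until the engineer can return, leave the transmitted lamp unplugged if it is the source, or put a red long-pass filter of about 600 nm above the condenser, which also gives you safe brightfield for finding cells. If you cannot stop the leak, work upstairs.

Confirm the fix with three release and recovery cycles on a fresh dish, and flag all data since Tuesday, because those dark baselines were probably partly activated.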